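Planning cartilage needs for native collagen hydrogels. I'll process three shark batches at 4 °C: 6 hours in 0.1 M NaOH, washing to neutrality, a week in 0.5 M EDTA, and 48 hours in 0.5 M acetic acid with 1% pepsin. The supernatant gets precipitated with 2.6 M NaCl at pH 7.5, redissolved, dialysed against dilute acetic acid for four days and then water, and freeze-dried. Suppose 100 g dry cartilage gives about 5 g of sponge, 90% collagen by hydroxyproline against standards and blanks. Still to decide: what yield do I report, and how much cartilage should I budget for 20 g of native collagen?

Report a collagen yield of about 4.5% of dry cartilage weight, and budget roughly 550 g of dry cartilage for 20 g of native collagen.

The 5 g of sponge at 90% purity contains 4.5 g of collagen. List the 5% sponge yield and the purity alongside that figure, with the mean and spread of the three batches. At this yield, 20 g takes about 445 g of cartilage, and the remainder allows for batch variation and handling losses.

Hydroxyproline counts gelatin as well as intact collagen, so could this long treatment leave me with unfolded material? That would need warmth or much harsher chemistry. Shark collagen melts at roughly 30 °C, far above my 4 °C, and the helix tolerates cold dilute alkali, EDTA and acetic acid over these times. Pepsin trims the telopeptides and spares the helix, while cutting any unfolded chains into fragments that are largely lost during salt precipitation and dialysis. The sponge should therefore be native, pepsin-solubilised collagen, and the budget needs no allowance for denaturation.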